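How can a growing culture seem to shrink? Bacteria in brown broth made from wood can lighten it, probably by breaking down some of its ingredients. An instrument measuring transmitted light combines the lost colour with the added cloudiness, so growth can read as flat or negative.

Brain imaging can suffer the opposite error. Viewed through a mouse's cleared skull, fluorescence may jump as running starts, regardless of neural calcium, possibly because vessels narrow and less blood absorbs the light. In flask and brain alike, the surroundings affect the very wavelengths chosen to follow the target.

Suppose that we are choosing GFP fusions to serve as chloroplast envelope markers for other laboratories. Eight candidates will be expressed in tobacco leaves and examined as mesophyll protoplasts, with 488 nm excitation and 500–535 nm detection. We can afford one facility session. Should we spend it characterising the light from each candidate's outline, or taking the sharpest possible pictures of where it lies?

Characterise the light. The chloroplast, like the broth and the blood, is optically active in the measuring channel. It adds a false positive, as the blood can, so a useless marker could be selected and passed to everyone else. Unlike broth, it cannot be spun away from the target and read separately.

At ordinary GFP settings, chloroplast autofluorescence can draw a ring that mimics the envelope, even though chlorophyll's main emission is red. Sharper pictures retain the ring.

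Include GFP-free cells at identical settings, and use the session to measure how quickly the fluorescence decays. Compare each rim with clear GFP, such as a labelled plasma membrane, and with the chloroplast interior. GFP's lifetime is typically 2–3 ns, and the background's is usually shorter. Spectral unmixing against GFP and unlabelled chloroplasts is the alternative. Advance only candidates with verified GFP rims to tests of which membrane they occupy.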